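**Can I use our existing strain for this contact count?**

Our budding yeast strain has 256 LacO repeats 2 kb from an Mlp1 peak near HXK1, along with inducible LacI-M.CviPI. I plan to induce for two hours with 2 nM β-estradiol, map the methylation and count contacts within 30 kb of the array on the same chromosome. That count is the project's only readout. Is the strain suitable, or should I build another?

Your strain is suitable. Sitting within about 3 kb of a pore attachment, which is what an Mlp1 peak marks, matters when you want a broad list of distant contacts in yeast. You would then get several-fold to over tenfold fewer than from an array about 6–9 kb away, and would move the array and assign the contacts to its new position. You are counting only within 30 kb, however, and local counts stay fairly steady with distance from the attachment. Keep the array where it is and run your induction.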